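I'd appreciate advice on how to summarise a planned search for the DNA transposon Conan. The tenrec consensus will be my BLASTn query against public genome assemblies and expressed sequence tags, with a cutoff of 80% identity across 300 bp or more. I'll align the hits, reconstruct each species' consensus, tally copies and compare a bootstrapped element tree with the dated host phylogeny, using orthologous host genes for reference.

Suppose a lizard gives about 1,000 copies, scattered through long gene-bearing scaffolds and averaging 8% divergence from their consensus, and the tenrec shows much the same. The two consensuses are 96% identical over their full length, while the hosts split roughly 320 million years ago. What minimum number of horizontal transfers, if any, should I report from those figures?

Report a minimum of one horizontal transfer.

Vertical inheritance would require the two elements to stay 96% identical through about 640 million years of combined evolution. Even at a rough, low neutral rate of 0.001 substitutions per site per million years, you would expect about 0.6 substitutions per site, against the 0.04 observed. DNA transposons generally decay almost neutrally within a host genome. Domestication can preserve a single transposase gene, but it would not explain full-length conservation of a family with 1,000 dispersed copies. Synonymous sites in your orthologous host genes will make this contrast explicit.

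With a match this close in public data, it is natural to wonder about contamination. For that to be the explanation, though, the hits would have to come from stray DNA, which typically appears as a few short, isolated contigs or ESTs. You have about 1,000 copies per species embedded in long, gene-bearing scaffolds, with each set yielding its own consensus. Contamination or misassembly cannot plausibly produce that pattern, so these elements belong to the animals' genomes.

The 8% divergence within each species also fits. It puts amplification roughly tens of millions of years ago, depending on each lineage's substitution rate, which is far later than the host split. Each consensus approximates the element active at that time, so nearly identical elements expanded in two long-separated lineages.

The minimum is one because a single transfer between the lineages could account for these figures. Separate acquisitions from a third source would make two and are quite plausible, but this pair alone does not establish the donor, direction or route.

You could write: "The 96% identity between tenrec and lizard Conan consensuses, despite roughly 320 million years of host divergence, indicates at least one horizontal transfer."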